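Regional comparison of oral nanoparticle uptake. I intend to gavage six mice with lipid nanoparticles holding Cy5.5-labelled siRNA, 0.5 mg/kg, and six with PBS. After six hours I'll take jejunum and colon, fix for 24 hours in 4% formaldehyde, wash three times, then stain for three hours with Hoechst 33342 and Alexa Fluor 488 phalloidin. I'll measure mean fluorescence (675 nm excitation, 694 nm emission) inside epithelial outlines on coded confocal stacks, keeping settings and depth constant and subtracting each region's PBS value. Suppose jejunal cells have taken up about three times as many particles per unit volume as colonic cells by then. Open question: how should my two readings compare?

The jejunal reading should be roughly three times the colonic reading, once each region's PBS value has been subtracted.

Mean fluorescence within an epithelial outline, at fixed settings and depth, tracks the amount of label per unit volume. Both regions receive the same particle batch, so the label per particle starts out the same. Both also go through the same fixation and washes, so any proportional loss of signal should largely cancel in the ratio. Hoechst and Alexa Fluor 488 are essentially not excited at 675 nm and will not contribute.

Could the signal come from something other than particles? Tissue autofluorescence is low in the far red. Chlorophyll products from chow do fluoresce there, but they are mainly in the lumen, outside my outlines, and the PBS mice share them. Subtracting each region's own background handles any difference between jejunum and colon.

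Label released in the gut would not be removed by that subtraction, so it needs a separate estimate. Naked siRNA is large and highly charged, and it crosses cell membranes very poorly. The usual sulfonated Cy5.5 also crosses poorly, and small, unbound fragments tend to wash out during processing. As a rough illustration, stray label in both regions equal to a fifth of the colonic particle signal would move the ratio from 3 to about 2.7. It would have to match the entire colonic particle signal to bring the ratio down to 2, which is unlikely for label that enters so poorly and is so readily washed away.

I'll calculate the corrected jejunum-to-colon ratio for each treated mouse and summarize across the six animals. Individual ratios will scatter, mostly because the colonic value is smaller and more sensitive to background noise, but they should centre near 3:1.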